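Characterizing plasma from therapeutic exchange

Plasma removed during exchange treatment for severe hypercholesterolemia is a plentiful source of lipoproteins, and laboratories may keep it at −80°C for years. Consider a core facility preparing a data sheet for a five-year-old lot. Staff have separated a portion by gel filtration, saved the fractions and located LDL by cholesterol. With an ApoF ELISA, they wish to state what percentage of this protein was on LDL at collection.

Such a profile reflects both the donor and the freezer. Stored LDL gradually sheds ApoF, which then elutes around 96 kDa, whereas the 470 kDa HDL-associated complex apparently persists. After years, the LDL fractions retain little of their original share.

Measure ApoF across all three peaks, continuing beyond albumin, and calculate the original percentage as 100 × (LDL amount + 96 kDa amount) ÷ the three-peak total. Label this figure as reconstructed. Evidence is limited even for ordinary plasma, so verify that newly collected exchange plasma has no 96 kDa peak.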